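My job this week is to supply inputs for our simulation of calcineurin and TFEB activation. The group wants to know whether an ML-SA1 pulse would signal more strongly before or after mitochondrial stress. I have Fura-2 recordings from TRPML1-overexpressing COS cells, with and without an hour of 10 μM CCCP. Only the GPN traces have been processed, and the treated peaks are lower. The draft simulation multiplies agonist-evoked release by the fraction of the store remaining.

That multiplier forces the stressed cells to signal less, so it could reverse our answer. I need a gating term too:

Relative release ≈ relative channel number × relative open probability × relative driving force.

Sustained oxidant exposure makes TRPML1 open more readily. That could explain the reduced store and still produce a stronger pulse. As pure arithmetic, twice the opening at 0.7 of the driving force gives 1.4 times the release. Overexpression gives me no reason to drop the gating term.

I'll check that the ML-SA1 recordings used a submaximal dose on separate sister coverslips without external Ca²⁺. Then I'll take baseline-subtracted CCCP/vehicle ratios for both probes. I expect ML-SA1 above one and GPN below one, in which case I'll model a resting leak plus sensitized opening. I'll fit the agonist peaks with clearance included, using GPN only as a rough constraint on content.

The leak remains an inference that lysosomal patch recordings should test. I also won't extend the gain to saturating doses or exhausted stores, and our TFEB prediction will need its own measurement.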